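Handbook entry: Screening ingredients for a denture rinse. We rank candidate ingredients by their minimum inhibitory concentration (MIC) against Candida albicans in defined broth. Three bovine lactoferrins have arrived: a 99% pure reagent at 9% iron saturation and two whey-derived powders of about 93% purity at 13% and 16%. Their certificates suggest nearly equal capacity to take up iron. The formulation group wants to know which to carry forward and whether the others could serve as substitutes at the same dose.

Do not approve substitutions from the certificates. Purity multiplied by the fraction of empty sites ignores lactoferrin fragments, some of which are far more antifungal than the whole protein. An intact product may need 8 to 16 times the dose of a fragment-rich one, even when it carries less iron.

1. Run every lot on SDS-PAGE at about 2 and 100 μg per lane. This step matters most for prediction, because the overloaded lane exposes fragments that a normal load misses. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF. Include the reagent, since grade does not guarantee intactness.
2. Divide each product into three portions and leave one untreated, so that source and iron can be varied independently.
3. Dialyse the second against pH 3 citrate for a day to strip its iron, then against water for a day to clear the citrate.
4. Give the third ferric nitrilotriacetate at two irons per protein, then dialyse away unbound reagent.
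5. Measure protein again, because dilution in the bag looks like lost potency. Measure iron by ICP-MS and calculate percent saturation as 100 × moles of iron / (2 × moles of lactoferrin).
6. Assay all nine portions together with one medium and endpoint. Go up to 1,024 μg/ml, since weak material may show no MIC by 256.
7. Read the iron effect within each product and the source effect across the depleted portions. A single twofold difference is inconclusive.
8. Interpret the mechanism cautiously. A powder may stay active after dialysis because fragments are retained. It may also lose activity on loading, which both fills binding sites and makes the protein resist proteolysis.
9. Retest the best candidate in the rinse itself, since broth results may not transfer.

The expected gap rests on few products, and its link to fragments is correlational. Assay size fractions if you need to establish the cause.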